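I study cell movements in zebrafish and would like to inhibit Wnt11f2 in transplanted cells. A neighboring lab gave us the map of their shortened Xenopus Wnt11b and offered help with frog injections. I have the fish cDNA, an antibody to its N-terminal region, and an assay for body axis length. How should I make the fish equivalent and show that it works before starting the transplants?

Most people would copy the frog stop by alignment and count short embryos. However, both excess and insufficient Wnt11 can shorten the axis, and a matching endpoint may be weak even with its conserved cysteine intact. A cut 12 residues upstream helps human WNT11 and hurts frog Wnt11b. That single pair cannot predict zebrafish.

Make the aligned truncation, one about 12 residues shorter, and affordable neighbors, each without extra terminal residues. Accept your neighbors' offer and inject equal mRNA amounts dorsally into sibling frog embryos, with full-length fish ligand and their inhibitor as references.

Blot the fish proteins, normalize to loading controls, and compare with full length. Then classify pitx2c as left, right, bilateral or absent. Keep the candidate that accumulates well and raises the absent class. Overactivity should mainly raise the bilateral class, which your full-length control will check.

Follow with plasmid injection to look for reduced organizer nodal1. Back in fish, verify abundance and wild-type rescue, and base transplant numbers on that construct's own pilot.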